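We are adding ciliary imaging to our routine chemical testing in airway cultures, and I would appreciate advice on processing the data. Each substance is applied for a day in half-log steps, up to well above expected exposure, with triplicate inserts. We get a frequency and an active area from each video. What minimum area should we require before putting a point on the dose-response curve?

No minimum will suffice alone. At lethal doses, area and frequency can both look respectable, since they are calculated from the same image fluctuations.

First, assay each filmed insert with resazurin and express its blank-subtracted signal relative to same-donor, same-run vehicle. Next, confirm low viability through lactate dehydrogenase release, barrier collapse or histology. Label confirmed cases cytotoxic, and fit both curves using only the remaining inserts.

Begin with 50% as your definition of low. Evidence for any cutoff is thin, so compare it with pilot histology before fixing it, and test 30% and 70% too.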